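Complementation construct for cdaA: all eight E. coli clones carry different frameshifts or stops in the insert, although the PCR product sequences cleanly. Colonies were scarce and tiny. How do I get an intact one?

CdaA is almost certainly toxic here, so you are selecting broken copies. It is a membrane protein that makes c-di-AMP, which E. coli tolerates poorly.

1. Reclone in a low-copy vector with a tightly repressed promoter, since native Gram-positive promoters often fire in E. coli. For lac control, use a lacIq host and 0.5 to 1% glucose.
2. Recover and plate at 25 to 30 °C, pick small, late colonies, and sequence the actual prep you will use.
3. If that fails, bypass E. coli by transforming the assembly directly into your organism. In a naturally competent host such as B. subtilis, I would start here, integrating a fusion PCR product at a neutral locus.

Run empty vector alongside to confirm that the cells and backbone are healthy.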